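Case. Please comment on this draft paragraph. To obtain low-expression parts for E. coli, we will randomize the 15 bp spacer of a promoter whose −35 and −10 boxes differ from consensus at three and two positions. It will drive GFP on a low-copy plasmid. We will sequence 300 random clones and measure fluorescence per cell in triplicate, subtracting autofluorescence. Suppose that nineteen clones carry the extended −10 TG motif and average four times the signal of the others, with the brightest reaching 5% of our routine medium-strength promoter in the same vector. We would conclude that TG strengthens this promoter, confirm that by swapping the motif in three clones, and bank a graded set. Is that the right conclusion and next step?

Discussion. The inference depends on whether TG clones differ systematically from the others in anything besides the motif. A specified dinucleotide should occur in one of sixteen random spacers, so nineteen among 300 matches expectation and gives no hint of selection during cloning.

Other spacer bases can affect strength, but they vary independently of TG and should largely average out. A few accidental promoters could inflate the mean of nineteen clones. The proposed swaps address this directly, because they change the motif while holding each background constant.

Stronger expression can bring growth burden, altered GFP dilution or a change in plasmid copy number. Here the brightest clone reaches only 5% of a routine medium-strength promoter on the same low-copy vector, so burden and detector saturation are implausible explanations. At the other extreme, the dimmest clones may sit near autofluorescence. That could make the exact fourfold ratio imprecise, but with subtraction and triplicates it would hardly create a brighter class defined by sequence.

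The motif could also change how the promoter is recognized. From general knowledge of sigma 70, a 15 bp spacer is shorter than the optimal 17, and an extended −10 can compensate for poor −35 contacts. All clones share that length and both boxes, however, so such compensation would be the mechanism of strengthening. TG works with the existing −10 box, making a substantially different transcript unlikely. Excessively tight polymerase binding can hinder escape, but that concerns promoters near consensus, and this one has five mismatches.

Finally, the low absolute output suits the stated purpose. The parts are meant to be weak, and each will be chosen by its own measured fluorescence.

None of these alternatives undermines the paragraph, and the conclusion is very likely correct as worded for this promoter. The three motif swaps and banking of the graded set should proceed as drafted.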